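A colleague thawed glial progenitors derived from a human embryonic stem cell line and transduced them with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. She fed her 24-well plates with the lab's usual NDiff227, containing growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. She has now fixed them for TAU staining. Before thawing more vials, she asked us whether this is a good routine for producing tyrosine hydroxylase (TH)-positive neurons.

Converted glial cultures can contain similar numbers of neurons while differing enormously in how many express TH, and the medium drives much of that difference. Her TAU stain could therefore look fine despite poor dopaminergic conversion. Her most valuable change is to replace NDiff227 and drop all five additives, which should raise TH efficiency roughly twelvefold.

For the next thaw, she should add 2 µg/mL doxycycline to the glial medium one day after transduction and include it in every later feed. On day 3, she should change to Neurobasal with B27, 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Those trophic doses are customary and have not been optimized. CHIR99021 is the most important omission, as even an early pulse reduces TH efficiency.

The advice rests on few replicates from one laboratory, and the order of the best media is unsettled. She can check her line by crossing B27/Neurobasal, N2/DMEM/Neurobasal and NDiff227 with all additives, all except CHIR99021, and none, using independent batches.

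On day 14, she should record TH-positive cells per well and their share of TAU-positive neurons. DDC staining will help confirm identity, and she should test potassium-evoked dopamine release around day 21. Release does not establish maturity, since pacemaker firing may still be missing at five weeks.

She also needs Ki67 and GFAP stains. The simpler medium roughly doubles the dividing fraction, so the cultures will be mixed, and a stronger glial signal in bulk RNA need not indicate worse neurons.

Finally, she should not carry this recipe over to adult fibroblasts. Those cells, given Lmx1b, Foxa2 and Otx2 as well, benefit from CHIR99021 and do better in 1:1 DMEM/F12:Neurobasal with N2 and every additive except valproate. Even then, their dopamine release may be undetectable.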